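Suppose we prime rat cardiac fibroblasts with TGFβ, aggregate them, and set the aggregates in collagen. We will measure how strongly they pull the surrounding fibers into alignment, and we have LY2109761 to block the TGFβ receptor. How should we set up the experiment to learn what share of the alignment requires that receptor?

The usual approach takes one generous dose and calls the remainder receptor independent, overlooking anything the drug adds. Conceptually:

Observed remodeling = baseline + unblocked TGFβ response + drug-induced remodeling.

In collagen-embedded clusters of TGFβ-preactivated human dermal fibroblasts, LY2109761 suppresses remodeling at 2 µM but induces it through MEK–ERK at 20 µM, with SMAD silent and cells viable. Your rat cells need checking for that last term.

To expose it, compare inhibitor alone with vehicle. To avoid it, titrate against alignment, threefold from 20 µM to below 1 µM. Estimate receptor dependence at a dose that suppresses without stimulating.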